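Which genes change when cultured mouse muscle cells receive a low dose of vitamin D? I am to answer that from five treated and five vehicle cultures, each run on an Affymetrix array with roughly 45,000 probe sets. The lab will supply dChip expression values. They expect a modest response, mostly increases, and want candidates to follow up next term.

Ordinarily I would take logs and test each gene, but that assumes the arrays are comparable at every brightness. Values from dChip can retain an intensity-dependent skew, and when it varies among arrays it buries real responses and creates spurious ones.

I'll remove controls and calculate a reference r for each probe set, averaging the middle half of its log2 values. For every array I'll plot x − r against (x + r)/2, then do the same for the two group means.

Any bend calls for global rank-invariant set normalization. I would choose about 5,000 probe sets whose ranks vary least across all ten arrays, fit each array's lowess curve through them at span 0.25, and subtract the interpolated curve from every value. That preserves fold changes even when most responses go upward.

A straighter plot won't tell me which hits are true, so important calls that appear or vanish would go to qPCR with external standards, staying only if confirmed. If the first plots are level, I'll test the dChip values. If they curve, I'll test the corrected ones.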